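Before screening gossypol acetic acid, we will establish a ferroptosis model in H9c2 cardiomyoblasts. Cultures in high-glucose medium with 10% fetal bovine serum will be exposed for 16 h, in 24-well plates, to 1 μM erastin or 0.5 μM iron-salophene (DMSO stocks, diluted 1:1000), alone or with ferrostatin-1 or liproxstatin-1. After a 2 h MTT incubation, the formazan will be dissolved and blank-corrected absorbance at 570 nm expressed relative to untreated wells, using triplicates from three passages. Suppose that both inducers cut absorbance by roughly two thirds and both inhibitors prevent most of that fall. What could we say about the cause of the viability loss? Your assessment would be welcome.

MTT is reduced to formazan by metabolically active cells, so absorbance approximately tracks the living cells in each well. The assay cannot identify a mode of death by itself, and that information comes from the pharmacology. Erastin blocks cystine import and depletes glutathione, weakening the removal of lipid peroxides by GPX4. Iron-salophene is a lipophilic iron complex that promotes oxidative damage. Ferrostatin-1 and liproxstatin-1 are structurally distinct radical-trapping antioxidants that interrupt lipid peroxidation in membranes.

Because the reference wells are untreated, one might ask whether DMSO accounts for some of the loss. A 1:1000 dilution gives 0.1%, which H9c2 cells ordinarily tolerate well over 16 hours. Losing two thirds of the signal would take concentrations of roughly several percent. Moreover, the rescued wells contain at least as much DMSO as those given inducer alone, yet retain most of their signal. The solvent is therefore not a credible explanation for the fall.

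The pattern itself is persuasive. Two inducers acting by different routes produce a large loss, and two different inhibitors of lipid peroxidation each prevent most of it. With absorbance falling to about a third of the untreated value and returning most of the way, the effect should comfortably exceed normal MTT variation across three passages. The small unrescued remainder need not imply another pathway, since protection is often incomplete.

You could say that the viability loss caused by both erastin and iron-salophene is predominantly due to ferroptosis, meaning cell death driven by lipid peroxidation. These conditions give a suitable model and a useful assay window for screening gossypol acetic acid, with either inhibitor serving as the positive control for protection.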